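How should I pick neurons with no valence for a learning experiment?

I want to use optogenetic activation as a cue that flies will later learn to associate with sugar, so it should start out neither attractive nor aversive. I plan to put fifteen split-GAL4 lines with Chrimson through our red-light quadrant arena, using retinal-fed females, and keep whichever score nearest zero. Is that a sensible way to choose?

Taking the scores nearest zero is the customary choice, but here it could select aversive neurons. Empty split-GAL4 flies with Chrimson already prefer red light. A line that divides evenly may be driving enough avoidance to cancel that preference, and your training would then start with a cue the flies dislike. Empty conventional GAL4 flies lack the attraction, so they would only reinforce the mistake.

Add a cross of empty split-GAL4 to your Chrimson stock. Give the offspring the same rearing and retinal, and mix their runs among the fifteen lines on the same rig. Get one index per group, (light − dark) / total, averaged across both quadrant arrangements. Then take each line's mean minus the control mean, and build a confidence interval using the standard error √(s₁²/n₁ + s₂²/n₂), with s the standard deviation across groups and n the number of groups.

You want a small difference with a narrow interval, since a noisy, nonsignificant result does not show neutrality. Shortlist the lines that closely match the control, even when their raw scores are clearly positive.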